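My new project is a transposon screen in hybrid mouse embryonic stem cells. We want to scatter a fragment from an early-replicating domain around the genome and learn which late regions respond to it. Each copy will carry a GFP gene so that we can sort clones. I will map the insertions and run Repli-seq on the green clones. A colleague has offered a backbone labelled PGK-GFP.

Which species is that PGK from? I will sequence it first, and if it is mouse, I will swap in human PGK. Mouse PGK can pull late DNA earlier unaided, so my map of responsive regions could partly be a map of responses to the reporter. Human PGK on a short transcript leaves timing alone at nearly all sites.

That holds only while the transcript stays short, so GFP needs a polyA signal directly behind it. I cannot choose where a transposon lands, so I will flag copies pointing into long genes and look for readthrough in allele-resolved nascent RNA. Even human PGK can advance timing by driving a long gene.

For each insertion, I will take log2(early/late) in 50-kb bins, subtract the homolog from the inserted allele, and then subtract the parental allelic difference, using biological replicates.

Rare exceptions occur, and no universally safe expression level is known. I will therefore rebuild important hits with only the reporter at the same position. Wherever that shifts timing, or the fragment boosts transcription, I will retest without the reporter.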